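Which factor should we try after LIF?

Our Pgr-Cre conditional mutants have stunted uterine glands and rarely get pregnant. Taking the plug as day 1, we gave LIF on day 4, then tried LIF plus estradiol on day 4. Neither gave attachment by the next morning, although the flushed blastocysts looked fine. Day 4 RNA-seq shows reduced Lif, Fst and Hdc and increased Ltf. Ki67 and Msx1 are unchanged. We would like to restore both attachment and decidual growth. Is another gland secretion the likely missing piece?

Try LIF a day later before buying anything else. Your expression pattern points to a blunted progesterone response, which can postpone receptivity. Both attempts may have reached an unready uterus, and estradiol cannot substitute for priming. Normal Ki67 and Msx1 do not exclude this.

Run Ihh, Hdc, Fst and Ltf on day 5 mutants. If they now resemble day 4 controls, give 50 µg LIF intraperitoneally at 09:00 on day 5. Look for blue bands and COX2 around embryos on day 6, including in vehicle-injected mutants. Don't skip the profiling, because support comes from one genotype and yours might never catch up.

For decidual growth, compare day 7 rescued mutants with day 6 controls so that time since attachment matches. If Bmp2 and Wnt4 are low, extend priming by putting both genotypes into diapause. Remove the ovaries on day 4 in the morning, and give 2 mg progesterone subcutaneously every day from day 5 to collection. Activate on day 9 with 25 ng subcutaneous estradiol plus 50 µg LIF. Check attachment on day 10 and decidua on days 11 and 13. Even normal decidua would not prove they can carry to term.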